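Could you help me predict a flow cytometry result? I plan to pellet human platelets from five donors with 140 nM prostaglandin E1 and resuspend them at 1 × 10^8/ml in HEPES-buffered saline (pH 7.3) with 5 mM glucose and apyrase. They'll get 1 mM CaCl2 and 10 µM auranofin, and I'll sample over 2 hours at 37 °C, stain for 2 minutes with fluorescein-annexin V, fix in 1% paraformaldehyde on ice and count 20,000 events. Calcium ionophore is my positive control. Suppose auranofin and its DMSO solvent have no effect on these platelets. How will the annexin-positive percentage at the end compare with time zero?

The detail that catches my eye is that these washed platelets will spend two hours at 37 °C in calcium, after the protection from prostaglandin E1 has worn off. Could they expose phosphatidylserine on their own, so that the baseline climbs without any drug effect?

That would take one of two things. The first is a large, sustained rise in cytosolic calcium, which activates the scramblase and usually needs an ionophore or strong stimulation, such as thrombin plus collagen. Resting platelets keep 1 mM external calcium out well, and your apyrase removes the ADP that would amplify any activation from handling. Even mildly activated platelets generally remain annexin-negative. The second is apoptosis or energy failure, which in untreated platelets develops over many hours to days. With 5 mM glucose, buffered pH and a modest cell density, yours have ample fuel to keep their calcium pumps and flippase running. Two hours is too short for either route to contribute much.

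**The annexin-positive percentage at two hours should therefore be about the same as at time zero, and low at both.** As a rough estimate, expect 1–5% positive initially, with perhaps an upward drift of a point or two by the end. The exact baseline will depend on your gate and how gently each preparation was washed. Counting error with 20,000 events is only about 0.1 percentage point at these levels, so most of the scatter will come from the donors and handling.

The ionophore sample should look entirely different, with most platelets, roughly 80% or more, turning brightly positive within minutes. That will confirm that the cells can expose phosphatidylserine and that your staining and fixation detect it. Against that control, the time course with inactive auranofin will be a nearly flat line close to the bottom of the plot.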